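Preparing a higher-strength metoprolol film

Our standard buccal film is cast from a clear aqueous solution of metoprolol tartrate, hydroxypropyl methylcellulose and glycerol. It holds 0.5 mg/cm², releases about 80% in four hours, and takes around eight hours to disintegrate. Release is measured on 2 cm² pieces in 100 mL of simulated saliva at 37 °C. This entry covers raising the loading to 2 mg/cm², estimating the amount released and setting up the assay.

Keep the existing matrix and scale the estimate in proportion to loading. Higher loading can reduce the mass released when a long-lived gel contains amorphous nanoparticles of a poorly soluble drug, probably because the drug supersaturates the gel and precipitates there. Metoprolol tartrate is very soluble in water and is cast here from solution, so that cause is absent.

1. Cast both strengths at similar dry thickness. Thickness sets the diffusion distance, so matching it keeps the comparison fair.

2. Weigh and assay pieces from several parts of each sheet. This checks uniformity and supplies the measured payload for the calculations.

3. Start with the same fraction released as the standard film. For a dissolved drug diffusing through an unchanged matrix, that fraction is roughly independent of loading. The estimate is therefore 2 × 0.8 = 1.6 mg/cm² at four hours.

4. Calculate the expected concentration as measured payload × area × fraction released ÷ medium volume. If the assay confirms the nominal payload, this is 2 × 2 × 0.8 ÷ 100 = 0.032 mg/mL, or 32 µg/mL. Complete release gives 40 µg/mL, which is far below solubility, so the medium will not limit release.

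5. Prepare standards from about 1 to 50 µg/mL. This range should cover early samples as well as complete release.

6. Run at least three pieces of each strength, sampling at 15, 30, 60, 120 and 240 minutes. Replace the withdrawn medium and correct for the drug removed, since cumulative release will otherwise read low.

7. Plot both percentage and mass per area. Expect similar percentage curves and about four times the mass from the stronger film. Modest differences are normal because extra salt can alter water uptake, so use the measured curve for the final specification.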